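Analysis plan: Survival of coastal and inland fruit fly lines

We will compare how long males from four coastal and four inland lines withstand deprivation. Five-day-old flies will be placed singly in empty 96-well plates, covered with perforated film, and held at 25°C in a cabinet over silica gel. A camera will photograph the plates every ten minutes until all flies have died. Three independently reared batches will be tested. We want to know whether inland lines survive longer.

Strain comparisons under film can mislead when flies spend weeks above moist food. Condensed water then appears to kill some strains more readily than others, and plates should be renewed every 2–3 days. Here the wells are empty and the air is dried, so there is no wet food to supply droplets. Each fly will remain in its original well, and we will use a standard survival analysis.

1. We will distribute all eight lines across every plate in randomized positions, so that origin is not confounded with plate or distance from the desiccant.
2. Time zero will be the moment a plate enters the cabinet. Time of death will be the first image after the fly's final change of position. Someone unaware of line identity will check a random sample of these calls against the photographs.
3. Flies injured during loading will be excluded before recording begins. Escaped flies will be censored at their last sighting. Both counts will be reported by line.
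4. We will draw Kaplan–Meier curves and give each line's median survival in hours, with a 95% confidence interval.
5. The primary comparison will use a Cox model with origin and batch as fixed effects, and line and plate as random effects. Lines are the replicates for origin, so treating every fly as independent would overstate our precision.
6. We will examine the proportional hazards assumption using residual plots. If it clearly fails, we will fit an accelerated failure time model with the same terms.
7. We will report the effect of origin with its confidence interval and show each batch separately, noting that four lines per region allow only a modest generalization.

A consistent inland advantage will be read as greater resistance to dry conditions without food among these lines. Water loss is the intended stress, and the deaths it causes will all count as events.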